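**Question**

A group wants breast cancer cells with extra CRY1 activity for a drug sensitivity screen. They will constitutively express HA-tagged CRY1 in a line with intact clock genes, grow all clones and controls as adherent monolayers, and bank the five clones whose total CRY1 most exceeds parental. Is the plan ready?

**Model answer**

Suspension growth can alter CRY1, but that worry disappears because every culture is adherent.

The weakness is that admission depends on the size of a proxy. Real positives with a small signal then vanish unexamined, as productive mammary progenitors do when only wells with visible organoids are counted. Here the proxy is protein abundance, and CRY1 probably lowers its own abundance by repressing its gene and its stabilizing PER partners. Good clones could therefore be missing from the bank.

Though evidence is sparse, stable expression can give stronger repression with less total CRY1 than parental cells have. The group should drop the requirement for extra protein altogether. They should retain every clone with full-length HA-tagged protein, including faint ones, and measure DBP mRNA against empty-vector controls. The five should be chosen for reproducible DBP repression, before anyone looks at drug sensitivity.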